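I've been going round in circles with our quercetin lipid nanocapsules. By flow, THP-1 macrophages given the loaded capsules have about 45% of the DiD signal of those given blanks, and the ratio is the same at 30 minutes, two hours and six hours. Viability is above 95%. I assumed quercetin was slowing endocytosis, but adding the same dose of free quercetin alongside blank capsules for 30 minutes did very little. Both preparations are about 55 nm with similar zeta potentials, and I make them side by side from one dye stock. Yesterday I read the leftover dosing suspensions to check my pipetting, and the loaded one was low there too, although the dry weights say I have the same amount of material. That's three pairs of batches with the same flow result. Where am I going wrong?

Your loaded capsules are most likely just dimmer, and the cells may be taking up both equally. The low dosing suspension is the main clue, and the constant ratio and weak effect of free quercetin both fit.

My first bet is that quercetin quenches DiD inside the capsules, either directly or by encouraging dye aggregation. A drug crowded in with a dye can dim it even when their spectra are far apart, as curcumin can with DiD in nanoemulsions. Otherwise, less DiD may be incorporated or survive preparation when quercetin is present. Dry weight would reveal neither.

To separate these, read both suspensions at equal mass, first intact and then fully dissolved in excess ethanol, staying in the linear range. Include a dissolved blank spiked with quercetin to check for interference. If the gap closes, it's quenching, so try less quercetin or DiD, or a surface-labelled lipid that keeps dye away from drug. If it remains, dye is being lost, so dissolve it fully in the oil first and sample before and after heating and filtration. DiR is also worth trying if your cytometer detects it, since even closely related dyes can respond differently. Quercetin might dim it too, so compare matched loaded and blank capsules before switching.

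You may not need to repeat the flow. Subtract the untreated cells' signal, then divide each loaded-to-blank ratio by that pair's intact brightness ratio. If the suspensions also read about 45%, uptake is essentially equal. That assumes the dimming persists inside cells, which your steady time course supports. If a difference remains, extract DiD from washed cells and express it as a fraction of the dissolved dose.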